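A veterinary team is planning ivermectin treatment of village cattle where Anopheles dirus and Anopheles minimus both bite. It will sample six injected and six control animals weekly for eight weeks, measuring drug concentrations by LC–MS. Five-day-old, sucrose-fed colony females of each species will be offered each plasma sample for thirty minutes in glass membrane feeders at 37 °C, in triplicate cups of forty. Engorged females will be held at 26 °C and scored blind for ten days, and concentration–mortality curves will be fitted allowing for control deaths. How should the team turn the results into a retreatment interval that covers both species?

The usual calculation finds the concentration that kills a chosen fraction of each species, then reads off how long cattle remain above it. The less susceptible species sets the interval. This works provided that a feeder meal at a given plasma concentration does the same harm as a bite on an animal with that concentration.

Membrane feeding best imitates a bite when the meal is whole blood, and these meals contain no red cells. Ivermectin is carried mainly in plasma, so an equal volume of blood generally holds less drug. Anophelines also concentrate red cells and expel fluid while feeding, and plasma may change meal size, digestion and nutrition. The net bias is uncertain and could differ between the species, so it risks both misplacing the threshold and misidentifying which species limits the interval. Correcting for control deaths removes the background mortality on plasma, but cannot correct a difference in the dose swallowed or its effect.

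Other concerns carry less weight. Active metabolites are present because the samples come from treated cattle. Selecting engorged females keeps refusals from counting as survivors, and ten days of blind scoring should capture most delayed deaths. Weekly sampling is somewhat coarse, but concentrations can be interpolated along the decline. Six treated animals give a usable, if modest, estimate of variation, provided cups are treated as subsamples.

The team should keep the plasma series and calibrate it by letting cups of both species feed directly on the same treated and control cattle at weeks one, two and four, with identical holding and scoring. Where the methods disagree, the curves should be adjusted to the direct feeds. For a target fixed beforehand, such as 50% control-corrected mortality by day ten, the retreatment interval is the time at which the lower confidence bound on predicted mortality falls below that target for either species.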